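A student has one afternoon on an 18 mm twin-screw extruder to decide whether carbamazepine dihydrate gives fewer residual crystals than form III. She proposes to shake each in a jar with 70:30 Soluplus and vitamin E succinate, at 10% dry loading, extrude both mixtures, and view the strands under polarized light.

What might her design conceal?

Dihydrate kneaded into molten carrier turns amorphous around 60 °C, while form III leaves crystals. In practice, feeding drug and polymer together removes that advantage.

Why would feeding order matter?

One unproven explanation is that dehydration briefly disorders the drug, which recrystallizes unless the polymer is already flowing.

What should she do instead?

She should melt the carrier upstream at 140 °C, cool it toward 60 °C as torque allows, and feed each form separately just before an intensive kneading block. Only then should she judge the dihydrate.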